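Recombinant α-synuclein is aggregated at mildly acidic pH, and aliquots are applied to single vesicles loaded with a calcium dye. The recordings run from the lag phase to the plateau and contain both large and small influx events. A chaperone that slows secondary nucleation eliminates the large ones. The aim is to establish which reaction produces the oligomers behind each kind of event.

Compare each population's timing with fibril mass M first. Oligomers O arise from monomer m, alone or on fibrils, and then decay, so dO/dt = k₁m^p + k₂m^q·M − k₃O, with reaction orders p and q. Substantial production before M rises therefore suggests primary nucleation. Recorded events, however, scale with O times its active fraction. A chaperone can lower that fraction, erasing even a primary product's signal. Test this by adding it to preformed aggregates. Assign secondary origin when a population rises with fibrils, dominates with 2% seeds, and declines under a chemically unrelated secondary-nucleation inhibitor.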